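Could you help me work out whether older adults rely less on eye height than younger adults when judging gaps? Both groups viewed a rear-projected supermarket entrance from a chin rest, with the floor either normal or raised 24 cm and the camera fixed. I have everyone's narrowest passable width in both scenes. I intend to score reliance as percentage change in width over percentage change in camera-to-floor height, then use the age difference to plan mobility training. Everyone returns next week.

Use that visit to measure the eye height each person experiences. Perceived eye level can miss the vanishing point and follow the floor upward, absorbing perhaps a quarter to a half of the rise. If this differs with age, equal reliance could produce different scores.

1. Restore the original posture and geometry, and fix the entrance at 90 cm.
2. Collect ten settings of a horizontal line to apparent eye level per scene, balancing top and bottom starts. Randomize scenes and include a blank display as a bias check.
3. Convert the mean line height h above each scene's entrance base to H = hD/d, with D the simulated distance and d the screen distance.
4. For critical width A, calculate each person's (ΔA/A)/(ΔH/H), using normal-floor baselines. One means full scaling, although small changes in H make this score unstable.
5. Compare ages using both scores, and report subjective and geometric width ratios with confidence intervals.

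Subjective scaling has only modest support. Before designing training, check whether any age difference survives both analyses, and consider floor texture as another cue.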